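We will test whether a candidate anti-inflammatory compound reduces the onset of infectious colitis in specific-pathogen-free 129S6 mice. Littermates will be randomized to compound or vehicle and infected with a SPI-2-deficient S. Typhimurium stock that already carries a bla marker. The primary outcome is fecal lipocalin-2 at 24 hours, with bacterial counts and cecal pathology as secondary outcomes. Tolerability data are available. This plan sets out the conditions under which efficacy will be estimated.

Both arms will be pretreated with ampicillin so that there is inflammation for the compound to reduce. Once the stock's resistance is confirmed, each mouse will receive one gavage of 20 mg ampicillin sodium salt in 50 µL sterile water, followed 24 hours later by 5 × 10^7 CFU orally.

Conventional streptomycin leaves a different gut community, in which SPI-2 mutants can thrive without provoking much day-one colitis. With vehicle controls near baseline, an effective compound would look useless.

Because support for this choice is narrow, a vehicle-only pilot will come first. We will proceed if lipocalin-2 starts low and climbs well past 200 ng/g, fecal loads approach 10^9 CFU/g, and histology confirms colitis. High loads with little inflammation will prompt a review of the pretreatment.

Efficacy will be reported as the ratio of geometric mean lipocalin-2 in treated and vehicle mice, with a 95% confidence interval. Bacterial loads will be shown alongside it to reveal any antibacterial effect. Historical streptomycin cohorts will not be pooled with these data.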